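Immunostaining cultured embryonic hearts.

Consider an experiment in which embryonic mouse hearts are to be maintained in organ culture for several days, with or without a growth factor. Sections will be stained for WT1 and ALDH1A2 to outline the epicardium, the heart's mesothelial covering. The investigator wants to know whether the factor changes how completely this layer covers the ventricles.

Before scoring treated hearts, stain several control explants in the same run as identically processed uncultured hearts, including some of matching total age. Read them blind, and accept only markers that outline the epicardium in both.

An antibody that works on fresh tissue can mislead after culture. In E12.5 mouse lungs cultured for about a week, WT1, ALDH1A2 and KDR lose their in vivo patterns even in controls. This rests on appearance alone and may not carry over to heart, hence the check. If control explants have no reliably identifiable epicardium, study that layer in uncultured hearts.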